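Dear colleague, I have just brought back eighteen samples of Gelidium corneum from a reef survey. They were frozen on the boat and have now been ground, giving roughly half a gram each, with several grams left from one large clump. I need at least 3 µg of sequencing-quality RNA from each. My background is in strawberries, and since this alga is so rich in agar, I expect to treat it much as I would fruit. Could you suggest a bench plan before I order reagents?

Red seaweeds that make agar contain fewer troublesome compounds than their gelling power suggests. The seaweeds that tend to defeat columns are the browns, with their phenolics and viscous alginate, and that is where a fruit-style CTAB and lithium chloride protocol pays off. In Gelidium, rapid RNase inactivation seems to count for more, and a long procedure ending in precipitation sheds RNA.

Order guanidine and silica RNA columns, or simply a standard plant column kit. You can expect at least four times the CTAB yield, generally with better integrity, whereas CTAB could well miss your 3 µg target. Skip the specialist kits for polysaccharide-rich plants, which can yield very little here. Phenol offers no clear benefit.

Begin with three 150–200 mg portions from the large clump. The guidance comes from only a little work on agar producers, and your reef and season may behave differently.

1. Prepare a lysis buffer of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
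2. Add 0.5 mL to each portion before it can thaw, and vortex for one minute.
3. Clear the lysate at room temperature with five minutes at 15,000 g.
4. Transfer the clear liquid, mix in the same volume of absolute ethanol and pass it through the column at 8,000 g for one minute.
5. Using those spin settings, rinse with 400 µL of 3 M sodium acetate, then with 500 µL of 70% ethanol twice.
6. Dry the membrane at 13,000 g for five minutes and collect the RNA in 20 µL of water.
7. Digest residual DNA with DNase.

Then measure quantity and run an electrophoresis trace, since a good yield does not prove that the RNA is intact. You want 28S/18S to reach 1.0 or more. Look for absorbance ratios close to 2, but distrust them under about 80 ng/µL. Once the trio passes, process all eighteen identically.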